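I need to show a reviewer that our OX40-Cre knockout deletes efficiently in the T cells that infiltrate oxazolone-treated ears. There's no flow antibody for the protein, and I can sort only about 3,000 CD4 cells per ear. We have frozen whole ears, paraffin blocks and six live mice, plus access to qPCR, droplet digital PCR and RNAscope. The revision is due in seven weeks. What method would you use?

I would use droplet digital PCR on genomic DNA from sorted ear CD4 cells. Three thousand cells contain about 6,000 copies of the locus, enough to measure deletion within a few percentage points even if you lose half.

Duplex a probe assay inside the floxed segment with a reference assay in an undeleted part of the gene. Deletion is one minus the target-to-reference ratio, normalised to Cre-negative DNA. An assay across the recombined junction is useful confirmation, but cannot give efficiency alone.

Order the assays now and spend the first two weeks validating them on spare DNA and 3,000-cell sorts from any available spleen. Sort into about 10 to 20 microlitres of proteinase K lysis buffer in low-binding tubes, digest at 56°C, and inactivate at 95°C for ten minutes. Skip columns, which lose too much, but check that your lysate gives good droplets, since detergent can disrupt them. Split each sample over two or three wells and merge the counts.

Then challenge the mice in week three or four, sensitising about a week earlier and following the paper's schedule. If genotypes allow, use four knockouts and two controls, treating and pooling both ears per mouse if your protocol permits. Sort live CD45-positive, TCR-beta-positive, CD4-positive singlets, and check beforehand that your digestion spares CD4, which dispase can strip. Collect naive and CD44-high CD4 cells from the draining node for comparison, and report each mouse with your sort purity. Incomplete deletion could reflect bystander cells or selection for escapers.

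Whole frozen ears cannot answer the reviewer, as other cells swamp the T cell DNA and OX40-Cre also recombines extensively in epidermis and hair follicles. Floxed alleles differ in sensitivity, so run sorted keratinocytes from the same ears through your assay. If they are deleted, say so in the paper, since crediting the ear phenotype to T cells alone would then need T cell transfer or marrow chimeras in Cre-negative hosts, and chimeras will not fit into seven weeks.

If sorting fails, fall back on the paraffin blocks, using a probe confined to the deleted exons with CD3 staining. Standard RNAscope needs roughly 300 bases or more of target, so a shorter deletion calls for BaseScope.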